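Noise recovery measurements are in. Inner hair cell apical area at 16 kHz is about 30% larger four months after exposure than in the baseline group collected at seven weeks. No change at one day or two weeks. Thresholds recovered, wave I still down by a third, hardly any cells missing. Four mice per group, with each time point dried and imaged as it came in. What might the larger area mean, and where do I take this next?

My best bet is age or preparation, and you can't yet attribute the enlargement to noise. Your late mice are about six months old and your controls seven weeks, so the surfaces may have changed anyway. In unexposed FVB/NJ mice, the inner hair cell cuticular plate can enlarge and form a small knob by about four months, despite good hearing. How much it grows, and whether other strains do the same, is uncertain. Each time point is also its own drying batch. A 30% area increase is only 14% in length, which differences in shrinkage, tilt and calibration could produce.

Slow remodelling of the cuticular plate or its junctions after noise is the third possibility. Spreading into gaps is unlikely with so few cells missing. Recovered thresholds with reduced wave I suggest synapse loss, but don't link that to surface area. Age also lowers wave I, particularly in a strain with early cochlear ageing such as C57BL/6J, so check whether it was already down at two weeks.

Start with the stubs you have. Reimage them blinded in one session, face-on at the same magnification and working distance, and measure hair cell spacing and pillar head width too. If everything is about 14% larger, suspect shrinkage. Enlargement confined to inner hair cells favours biology, whether age or noise. Compare 8 and 32 kHz as well, since a change that follows the wave I deficit would favour noise, although ageing also hits the base harder. Plot one mean per mouse to see whether one animal drives it.

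The deciding experiment is exposed versus sham littermates at two weeks and four months, with groups mixed in every drying run. I'd plan on six to eight mice per group, refined using your observed variance. Use one ear for SEM and keep the other undried for phalloidin, CtBP2 and GluA2, giving you area and synapse counts together. Look inside the plates too, since central actin gaps absent from shams would suggest damage. Equal enlargement in old shams means age, extra enlargement in exposed mice means noise, and no enlargement points to the original batches.

For an earlier hint, process a few unexposed six-month-olds from your colony alongside seven-week-olds now.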